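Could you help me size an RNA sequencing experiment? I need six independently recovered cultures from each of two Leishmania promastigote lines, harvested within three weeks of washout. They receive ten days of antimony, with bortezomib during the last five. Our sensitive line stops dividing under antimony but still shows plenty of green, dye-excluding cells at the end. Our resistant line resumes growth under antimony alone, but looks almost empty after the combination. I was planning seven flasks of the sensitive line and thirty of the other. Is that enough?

Your allocation may be backwards. Arrested cells can retain GFP and exclude dye without ever dividing again, whereas a few competent cells can repopulate an apparently empty flask.

1. Pilot both lines on your exact schedule, with antimony-only controls. Inspect washed, independent cultures weekly for motile, multiplying cells. Confirm that controls regrow and that positives survive passage.
2. Estimate each line's recovery probability p as the fraction regrown by day 21, with a binomial interval.
3. Choose the smallest n for which P[Binomial(n, p) ≥ 6] reaches your required confidence. Starting 6/p flasks succeeds only a little more than half the time.
4. If you cannot pilot, provisionally assume 20–25% for the arrested line and about 90% for the other. At p = 0.25, start 35 flasks for 90% confidence or 40 for 95%. At p = 0.9, eight suffice.

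Those rates rest on thin evidence and apply only to promastigotes under this regimen, so recalculate with lower values before booking the sequencer. Keep negative flasks beyond the deadline, since some may recover late.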